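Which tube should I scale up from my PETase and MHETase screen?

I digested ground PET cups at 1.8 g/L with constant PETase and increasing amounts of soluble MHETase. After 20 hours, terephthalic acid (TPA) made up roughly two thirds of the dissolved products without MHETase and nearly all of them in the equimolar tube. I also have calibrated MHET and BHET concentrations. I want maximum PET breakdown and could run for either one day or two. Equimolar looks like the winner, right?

Those percentages measure purity, and your purest tube could have digested the least PET. Add up the moles of TPA, MHET and BHET, multiply by 192.2 g/mol, and divide by the grams of PET you weighed in. That gives conversion. Now divide by the conversion with PETase alone. Anything below one means the addition cost you breakdown.

Even that ranking applies only at 20 hours. Soluble MHETase can get in the way immediately, including at modest doses, but the reward for removing inhibitory MHET arrives much later. PETase alone may win a one-day run, while an intermediate blend wins a two-day run.

To decide, rerun with zero MHETase and with one molecule per six, three, two and one PETase molecules. Compare against the zero tube at 12, 24, 36 and 48 hours, going longer if they are converging. Pick your stopping time and dose together, then repeat the titration.

Not every lab sees this behavior, so test it yourself, especially if scaling up means a thicker slurry, where more MHET accumulates.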